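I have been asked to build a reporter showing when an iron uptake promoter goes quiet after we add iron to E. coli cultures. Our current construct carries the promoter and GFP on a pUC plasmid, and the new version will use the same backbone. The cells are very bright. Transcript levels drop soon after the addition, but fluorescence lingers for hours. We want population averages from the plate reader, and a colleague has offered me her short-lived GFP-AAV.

Is there any reason to turn down AAV? This ssrA degradation tag causes trouble when a design that worked on a plasmid is reduced to one chromosomal copy. Proteases probably consume the smaller supply of protein before it matures, and even a strong promoter can look dark. mNeonGreen is especially sensitive to tagging. For that sort of construct I would begin with the slower ASV.

Mine, though, is bright GFP staying on a high-copy plasmid. Plasmid-borne GFP is where the familiar half-lives mostly come from, so AAV is a sensible compromise. Losing something under half of the brightness will leave plenty. I will use her version.

Results with these tags differ between labs, so I will do the routine check. I will grow tagged, untagged and nonfluorescent cells, stop translation with chloramphenicol and spectinomycin after confirming sensitivity, and read every ten minutes for three hours. After subtracting background and dividing by optical density, I will note when the tagged-to-untagged ratio halves. Then I can add iron and compare the fluorescence with our transcript data.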